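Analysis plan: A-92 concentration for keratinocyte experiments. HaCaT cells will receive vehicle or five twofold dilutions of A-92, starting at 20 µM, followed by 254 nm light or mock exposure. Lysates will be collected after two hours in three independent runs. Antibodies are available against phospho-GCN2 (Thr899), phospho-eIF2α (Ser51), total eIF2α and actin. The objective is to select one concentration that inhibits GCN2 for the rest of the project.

The primary endpoint will be the ratio of phosphorylated to total eIF2α. We will select the lowest concentration that prevents its UV-induced rise without elevating it in mock-exposed cells. Thr899 will not influence selection, because autophosphorylation can survive doses that block substrate phosphorylation. Requiring its loss could make us discard a working inhibitor or select a dose that stresses cells itself. Because this behavior is not seen consistently across laboratories, we will verify that GCN2 knockdown suppresses the Ser51 response to a similar extent.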